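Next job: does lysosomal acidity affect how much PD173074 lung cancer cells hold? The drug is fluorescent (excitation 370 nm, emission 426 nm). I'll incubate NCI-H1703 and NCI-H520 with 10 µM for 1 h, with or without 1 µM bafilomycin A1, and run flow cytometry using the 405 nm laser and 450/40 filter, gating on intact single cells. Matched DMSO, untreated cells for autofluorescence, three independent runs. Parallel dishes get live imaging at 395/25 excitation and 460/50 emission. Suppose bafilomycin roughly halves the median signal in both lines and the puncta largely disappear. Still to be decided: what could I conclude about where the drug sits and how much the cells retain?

Let's imagine we reported less drug in the cells and were wrong. Our controls lack the drug, so they can't reveal a change in its brightness per molecule.

Could bafilomycin cause that directly? It absorbs well into the ultraviolet, with essentially nothing at 395 or 405 nm, and 1 µM is far too dilute for appreciable collisional quenching. Any fluorescence of its own would also add signal. We can dismiss that.

The drug's surroundings matter more. We excite on the edge of its band, so protonation or membrane binding could alter brightness, perhaps even twofold, and both instruments would share that bias. But to reverse our reading, the cells would have to hold just as much drug after losing lysosomal acidity. PD173074 is a lipophilic weak base with a diethylamino side chain, and a gradient of two or more pH units can concentrate such a molecule roughly a hundredfold or more. With the medium acting as a reservoir, collapsing that gradient should remove the trapped pool without a matching rise in the cytosol. An entirely optical explanation is therefore unlikely, although optics could distort the effect's size.

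So we can conclude that the drug accumulates in acidic compartments, most likely lysosomes and late endosomes, and that their acidity contributes substantially to how much both lines hold at one hour. We should report a halving of cell-associated fluorescence. To claim exactly half as much drug, we would measure cell extracts by LC-MS, and colocalization with a lysosomal marker would confirm the compartment.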